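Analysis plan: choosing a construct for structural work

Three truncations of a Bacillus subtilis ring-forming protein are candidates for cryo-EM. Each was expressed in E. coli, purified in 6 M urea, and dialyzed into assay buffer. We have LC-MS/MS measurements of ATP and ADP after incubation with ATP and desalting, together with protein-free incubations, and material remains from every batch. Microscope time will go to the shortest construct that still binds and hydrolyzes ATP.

The customary analysis subtracts the ATP-only blank and credits the remainder to the reaction, which overlooks nucleotide that arrived with the protein. Host ATP and ADP can persist through urea and dialysis, so an inactive truncation could appear functional. The evidence is narrow and points to traces, which matter chiefly at low occupancy. We will therefore measure every batch.

1. We will extract each preparation directly, before any exposure to ATP.
2. We will run replicate incubations of protein with ATP, protein alone, ATP alone, and buffer. Protein alone is the essential addition, and no construct will borrow another's value.
3. We will withdraw unseparated aliquots at the start and at intervals, desalt the remainders identically, and measure recovered protein. Extraction will use 80% methanol with labeled internal standards.
4. We will calibrate in verified nucleotide-free matrix and inject solvent blanks before ATP-free samples. Chromatography must resolve ATP from ADP, since ATP fragments to ADP in the source.
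5. For each nucleotide, in moles, total occupancy will be (protein with ATP − ATP alone)/monomer, and baseline will be (protein alone − buffer)/monomer, using each sample's own recovery. We will report both and their difference, the net gain. Dissociation during desalting makes occupancies lower bounds.
6. If a baseline is substantial, we will detect replacement of host nucleotide using ATP labeled differently from the standards.
7. Turnover will come from the unseparated aliquots. It equals the complete reaction's ADP formation rate, minus the rates for ATP alone and protein alone, all divided by monomer concentration. We will check it by phosphate release, mock purification, and active-site mutants, each with its own baseline.

We will select the shortest construct whose uptake of added nucleotide and corrected turnover both exceed replicate uncertainty. Any construct suspected of releasing nucleotide rapidly will receive an equilibrium binding assay before rejection.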